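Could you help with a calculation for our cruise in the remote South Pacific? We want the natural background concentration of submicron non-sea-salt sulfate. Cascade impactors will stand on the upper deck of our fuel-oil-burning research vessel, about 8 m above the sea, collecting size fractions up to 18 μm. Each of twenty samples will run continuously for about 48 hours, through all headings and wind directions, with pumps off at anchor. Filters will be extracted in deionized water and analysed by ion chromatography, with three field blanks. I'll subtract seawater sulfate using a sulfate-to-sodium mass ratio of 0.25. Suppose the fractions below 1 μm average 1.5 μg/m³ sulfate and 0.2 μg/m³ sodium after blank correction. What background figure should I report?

Let's do the arithmetic first. Sea salt contributes 0.25 × 0.2 = 0.05 μg/m³ of sulfate, leaving 1.45 μg/m³ of submicron non-sea-salt sulfate. That subtraction removes seawater sulfate, but it tells us nothing about where the remainder came from.

We might worry that exhaust contaminates the coarse stages and distorts the sea-salt estimate. However, we are using sodium from the submicron stages, so the coarse fractions never enter the calculation. Even doubling our correction would move the answer by only 0.05 μg/m³.

Exhaust on the fine stages is much more serious. Burning fuel oil produces sulfate mainly in submicron particles, with very little sodium, so we would count nearly all of it as background. Sampling through all headings and wind directions means the plume will sometimes reach the deck, especially in following winds or on station. Stopping at anchor does not prevent that, and field blanks cannot correct it because no air is drawn through them.

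How much would it take? Clean remote marine air typically holds roughly 0.1 to 0.5 μg/m³, with more in biologically productive areas. As a rough illustration, a plume carrying 50 μg/m³ for 2% of the sampling time, about an hour per sample, adds 1 μg/m³. The real contribution depends on fuel sulfur and deck airflow, but it could easily exceed the natural signal, and most 48-hour samples could be affected.

We should therefore report no natural background figure from this design. The 1.45 μg/m³ is the shipboard concentration, probably substantially inflated and at best an upper bound on background. Before sailing, we should place the inlets forward of the stack and run the pumps only when relative wind is within roughly 60° of the bow and above about 2 m/s, ideally with a particle-counter cutoff. We can then use the logged air volumes and check vanadium and nickel for residual fuel-oil contamination.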